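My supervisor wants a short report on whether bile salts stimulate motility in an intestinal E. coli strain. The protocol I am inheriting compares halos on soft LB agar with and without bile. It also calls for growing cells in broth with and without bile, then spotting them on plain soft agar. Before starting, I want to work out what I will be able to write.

Suppose the bile plates give bigger halos. "Spreading increased on bile plates, for reasons these data do not identify" would be safe. "Bile stimulates motility" would overreach, because bile can also soften the agar, and halo width cannot distinguish that from surface wetting or different swimming.

To say more, I need to compare bead sinking in cell-free gels, with identical beads, equal times and the assay temperature. If bile lowers firmness, I will try topping up the agar until the beads agree, then inoculate all three recipes. If the advantage disappears, I can write "softening probably explains the extra spread." Writing "bile has no effect on swimming" would still be too strong.

The pretreatment arm uses identical gels, but it asks only about earlier exposure. Equal halos there would justify "pretreatment did not alter later spreading." They would fit either a response that wears off or no response at all.

I will add the bead test, growth curves and videos of cells kept in broth with and without bile, and reserve the word "motility" for a difference supported by speed or motile fraction.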